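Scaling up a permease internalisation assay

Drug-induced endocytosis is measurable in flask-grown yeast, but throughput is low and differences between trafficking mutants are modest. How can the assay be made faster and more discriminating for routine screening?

I'd move to 96-well flow cytometry with a pHluorin-tagged permease, which is quenched on reaching acidic compartments, whereas ordinary GFP persists in the vacuole.

1. Grow 0.5 ml cultures in shaken deep-well plates to an OD600 near 0.5, using low-fluorescence medium.
2. Titrate the drug and choose a roughly half-maximal dose, since saturation can hide partial defects.
3. Read 10,000 cells at 0, 15, 30, 60 and 90 minutes, staggering additions to match reading order.
4. Subtract autofluorescence, normalise to vehicle and compare rates, which discriminate better than endpoints.
5. Include wild type and an end3 deletion on every plate, and run three independent cultures.

Confirm hits by microscopy, because sorting defects also delay quenching. Without a cytometer, image glass-bottomed plates and measure the ratio of surface to internal GFP.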